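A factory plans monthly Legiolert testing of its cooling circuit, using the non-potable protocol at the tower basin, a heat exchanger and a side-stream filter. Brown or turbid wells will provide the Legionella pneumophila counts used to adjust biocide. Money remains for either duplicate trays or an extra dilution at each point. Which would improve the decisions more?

Both options leave identity resting on one trait across different communities. Any unrelated population with that trait joins the tally, however precisely it is measured. Thus the protein CD14, a serviceable flag for monocytes in blood, also flags some T cells in liver.

Here the unintended population might be bacteria established in the filter. They could brown duplicates and dilutions alike, prompting needless biocide increases.

In building plumbing, Legiolert false positives can persistently saturate one point while another yields genuine positives. Whether this circuit behaves so needs testing, and the money should go there first. Hold every tray, sample random positive wells of both sizes under BSL-2 containment, and run species-specific PCR. After any failure, test the remaining positives and recompute from confirmed wells before reporting a count or judging the dose.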